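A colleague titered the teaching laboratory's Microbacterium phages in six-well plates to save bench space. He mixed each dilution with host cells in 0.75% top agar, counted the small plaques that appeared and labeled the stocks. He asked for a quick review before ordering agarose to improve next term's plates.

Standard 0.5–0.75% overlays handle easily, but they can understate titers severalfold. Agarose is no automatic improvement, because at matching low percentages it can halve plaque width, or worse, and yield fewer plaques. He should start again with 0.3% ordinary agar, plating the same dilutions at 0.2% and 0.5% alongside, in duplicate, three separate times. If counts stop rising below 0.3%, he can keep that recipe and relabel the stocks. The check matters because the evidence comes from one phage, and thin layers in wells may behave differently.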